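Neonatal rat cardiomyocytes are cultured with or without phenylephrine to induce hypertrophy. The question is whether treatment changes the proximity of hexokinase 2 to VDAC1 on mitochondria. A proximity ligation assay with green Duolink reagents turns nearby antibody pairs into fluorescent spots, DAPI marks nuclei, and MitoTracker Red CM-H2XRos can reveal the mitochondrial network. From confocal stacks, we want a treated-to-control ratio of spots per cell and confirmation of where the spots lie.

A spot is recorded only when antibody binding, ligation, amplification and detection all succeed. Write the mean count without dye as N = M × d, where M is mitochondrial content per cell and d is detectable spots per unit content.

Loading MitoTracker before fixation can remove a fraction L of the count, leaving S = N × (1 − L). For treated (t) and control (c) cells:

St/Sc = (Nt/Nc) × (1 − Lt)/(1 − Lc).

The last factor cancels only if the losses match. Dye uptake follows membrane potential, so equal dosing cannot guarantee that. Evidence is sparse, and neither the size nor the cause of L is established.

Therefore, make L zero by counting on coverslips without MitoTracker. Stain parallel coverslips to locate spots in single planes and estimate M, using immunofluorescence for M if potential differs. Report Nt/Nc and, if content changes, d = N/M for each group, since larger cells may simply hold more mitochondria.

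To check the loss yourself, image both sets identically and calculate L = 1 − S/N in each condition.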